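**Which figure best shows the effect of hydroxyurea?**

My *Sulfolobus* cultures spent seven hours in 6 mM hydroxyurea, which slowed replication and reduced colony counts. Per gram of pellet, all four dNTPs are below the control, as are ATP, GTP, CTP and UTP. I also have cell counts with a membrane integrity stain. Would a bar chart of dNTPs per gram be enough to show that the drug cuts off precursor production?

Your NTPs fell too, along with colony counts. That points toward dead cells, which weigh something but retain few nucleotides. Your chart could simply be showing killing.

Use the stain data to calculate total NTPs per intact cell. If treatment leaves that unchanged, plot (dNTP/total NTP in treated cells) ÷ (dNTP/total NTP in controls) for each dNTP. If it changes, plot dNTPs per intact cell, since higher NTPs alone would drag the ratio down and lower NTPs would lift it. Include the absolute values as well.

Your conclusion may reverse. *Sulfolobus* has a class II ribonucleotide reductase that probably keeps working in hydroxyurea while replication uses less of its output. Expect dATP, dGTP and dTTP ratios around two to three, and dCTP possibly as low as a half. Low dCTP alone would not demonstrate blocked production, although several strongly reduced pools would suggest it.

Support for this pattern is slim and labs disagree, so check all four again at the lowest dose and shortest time that slow replication.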